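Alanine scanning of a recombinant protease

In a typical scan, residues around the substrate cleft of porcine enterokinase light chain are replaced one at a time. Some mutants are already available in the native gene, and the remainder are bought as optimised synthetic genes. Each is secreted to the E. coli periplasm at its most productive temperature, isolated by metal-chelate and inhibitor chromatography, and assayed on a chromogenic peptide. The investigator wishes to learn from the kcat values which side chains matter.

Such a panel must be standardised before it is interpreted. Gene version and expression temperature alone can separate identical proteins severalfold in apparent kcat, probably because imperfectly folded molecules survive inhibitor chromatography. Construct every mutant from one parental gene. Express the whole set at whichever temperature gives the parent its best specific activity, enlarging weak cultures as necessary. Without this matching, a threefold loss does not implicate a side chain. The supporting evidence is sparse and no combination is always best, so verify key mutant-to-parent ratios under a second shared condition.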